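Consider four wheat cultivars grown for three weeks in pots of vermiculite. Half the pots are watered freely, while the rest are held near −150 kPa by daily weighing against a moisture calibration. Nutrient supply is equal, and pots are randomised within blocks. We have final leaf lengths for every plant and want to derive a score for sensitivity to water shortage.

Most people would first divide each cultivar's dry leaf length by its watered length. To see whether that works, consider how the lengths arise.

Let a cultivar's watered length be L. As a simple model, suppose that reduced water availability multiplies it by W, and any hardening of the medium multiplies it by H. The dry length is L × W × H, so the ratio is W × H. Inherent size cancels, but the two stresses remain combined.

In mineral soil, this matters. Loose loamy sand can approach 1 MPa on moderate drying, beyond the 0.75 MPa that stunts amply watered wheat. H then falls below one and varies among cultivars, so it can drive the ranking.

These pots contain vermiculite, which barely hardens. H is therefore approximately one, and the ordinary ratio estimates W. No separate impedance experiment is needed.

Calculate sensitivity as 1 − (mean dry length / mean watered length). Test the cultivar-by-watering interaction on log lengths, including blocks and treating pots as replicates. The highest score identifies the most sensitive cultivar, subject to its uncertainty.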